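Watch a two-week-old mouse sit still while its anaesthetised mother lies nearby, and you might decide that it isn't attached to her. But look at the floor. On completely clean bedding, pups tend to freeze, probably from unfamiliarity. Stir in some bedding from their own cage, and they can set off towards her.

So when we clear away a background cue to get a cleaner measurement, we may clear away something the response requires. Now take that thought to a quality-control bench.

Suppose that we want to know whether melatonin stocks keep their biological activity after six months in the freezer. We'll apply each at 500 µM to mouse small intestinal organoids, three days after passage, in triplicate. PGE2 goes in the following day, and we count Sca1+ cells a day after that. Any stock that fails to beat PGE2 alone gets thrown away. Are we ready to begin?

Our three-day-old culture is that clean floor. What has gone from it is the surge of YAP, a regeneration regulator, that runs for about 72 hours after passage. Melatonin probably keeps that surge going but cannot start one. We would blame the freezer and discard perfectly good stocks.

You couldn't deduce the timing from mouse pups, so remember it: melatonin potentiates PGE2 when added on Day 1, and doesn't when added on Day 3. And don't be reassured by the PGE2 wells, which respond at either age. Put the stocks on at Day 1, refresh with or without 500 nM PGE2 on Day 2, and count on Day 3. Include age-matched vehicle wells and freshly made melatonin, and fail a stored stock only when the fresh one works beside it.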